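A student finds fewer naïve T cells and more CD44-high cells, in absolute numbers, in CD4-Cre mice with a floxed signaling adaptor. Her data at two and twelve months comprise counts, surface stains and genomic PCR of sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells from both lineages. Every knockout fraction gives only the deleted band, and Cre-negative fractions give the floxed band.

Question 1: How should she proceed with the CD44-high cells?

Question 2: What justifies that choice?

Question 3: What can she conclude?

Answer 1: She should analyze them as mutant cells and go ahead with the usual phenotyping and functional assays.

Answer 2: When deletion disadvantages T cells, rare undeleted cells can expand and fill the CD44-high compartment. Such cells would yield a floxed band. Her CD44-high fractions show none in either lineage at either age, so that explanation is excluded.

Answer 3: Losing the adaptor reduces naïve numbers and leads to accumulation of mutant memory-phenotype cells. She can now investigate whether altered differentiation or homeostatic expansion is responsible.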